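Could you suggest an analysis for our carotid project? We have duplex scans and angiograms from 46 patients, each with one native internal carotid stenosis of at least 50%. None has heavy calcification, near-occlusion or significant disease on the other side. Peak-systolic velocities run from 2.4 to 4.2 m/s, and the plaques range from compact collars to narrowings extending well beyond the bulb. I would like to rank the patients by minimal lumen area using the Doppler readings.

First measure each lesion's total length, L, in millimetres, in diastole, in the view where it looks longest. From about 7 mm, longer lesions show higher velocities at the same area, so sorting by velocity makes them look too tight.

Model peak-systolic velocity (PSV) against length divided by area, and rank by the resulting rough estimate, A = 0.31 × L/(PSV − 2.02), in mm². This requires PSV comfortably above 2.02 m/s. Flag lesions under 7 mm.

Results differ between laboratories, so check against intravascular ultrasound or angiographic densitometry that this ranking beats velocity alone.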